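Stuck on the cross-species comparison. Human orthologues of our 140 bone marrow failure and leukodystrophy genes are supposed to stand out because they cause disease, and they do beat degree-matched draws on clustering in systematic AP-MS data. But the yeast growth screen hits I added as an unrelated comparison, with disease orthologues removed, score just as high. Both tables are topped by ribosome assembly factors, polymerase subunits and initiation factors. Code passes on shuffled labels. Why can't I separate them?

You probably can't separate them because both lists sample the same functions: essential, conserved proteins in large, stable complexes. Ribosome assembly factors, polymerases and initiation factors form near-cliques in AP-MS whether or not they cause disease, and a yeast growth screen selects for exactly that machinery. Removing disease orthologues leaves their fellow subunits behind. Neither degree matching nor systematic data controls for this, and shuffling labels only shows that the code behaves under randomness.

I'd test it in this order:

1. Rebuild the null with about 1,000 non-disease sets of the same functional composition. Use annotated genes and several dozen broad GO process terms, excluding electronic and interaction-derived annotations. Genes carry several terms, so start each set at random and swap genes, accepting only swaps that reduce the summed squared difference from your list's term counts, until it plateaus. Check that the sets aren't near-identical, repeat with finer terms, and report both matched and unmatched results.
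2. Remove ribosome biogenesis, transcription and translation machinery from both lists and the background, then rescore. If both excesses collapse, those complexes carry the signal. Dropping one complex at a time will show whether just a few dominate.
3. Also match on degree, essentiality (DepMap), abundance and complex size (CORUM or Complex Portal). Use coarse bins, sample only proteins detected in the AP-MS data, and match bait status too. For the yeast comparison, restrict everything to genes with orthologues and score equal-sized sets in the same network.
4. Ask whether disease subunits differ from other subunits of the same complex, by permuting disease labels within complexes. This is the most direct test, although small complexes will give you little power.
5. Check whether the edges were made by connecting all co-purifying proteins, which inflates clustering. If so, repeat with bait-prey edges only. A binary map such as HuRI is a useful cross-check, though it covers these complexes sparsely.

If a disease excess survives, you have evidence for something beyond annotated function and core complex membership. Analyse marrow failure and leukodystrophy separately as well, since pooling could hide it.

If nothing survives, report that these genes concentrate in essential gene expression machinery and cluster about as much as non-disease genes with the same functions. Keep the yeast set as the control that showed this. Why such general machinery fails in marrow or white matter is then better tackled with tissue expression, dosage sensitivity and allele severity.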